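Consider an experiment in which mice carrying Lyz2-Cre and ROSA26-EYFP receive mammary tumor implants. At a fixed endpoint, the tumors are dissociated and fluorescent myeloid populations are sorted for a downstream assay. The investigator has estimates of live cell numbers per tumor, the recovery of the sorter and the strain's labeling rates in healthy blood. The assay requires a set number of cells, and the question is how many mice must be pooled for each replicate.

Follow a cell from the tumor to the collection tube.

1. It must survive dissociation. Let N be the number of live cells of the target type per mouse.
2. It must have recombined the reporter and be bright enough to detect. If a fraction p has recombined and a fraction d of those is detectable, the labeled fraction is f = p × d.
3. It must be recovered by the sorter, with probability r. The yield per mouse is therefore Y = N × f × r.
4. A replicate needing C cells takes C/Y mice, rounded up.

The term most easily misjudged is f. Substituting the healthy blood value, about 0.6–0.8 for neutrophils, assumes that location makes no difference. Yet immature cells in tumors may have had too little time to recombine, lowering p, or may fluoresce poorly there, lowering d. The cause is unknown, and homozygous Cre cannot be relied on to close the gap.

Begin instead with f = 0.2 for tumor neutrophils and f = 0.5 for tumor monocytes, macrophages and CD11b+ dendritic cells. Because Y is proportional to f, the blood value can inflate neutrophil yield three- to fourfold.

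These values derive from a single model and reporter, and findings elsewhere are mixed, so measure f for each tissue and genotype at your endpoint. Identify each population by surface markers, then count the share brighter than a Cre-negative tumor-bearing control. Include blood and lung from the same animals. Lung neutrophils should be better labeled, and almost fully labeled alveolar macrophages establish that the driver and reporter function. To distinguish low p from low d, test genomic recombination in sorted positive and negative cells.

Finally, nothing in this derivation makes labeled cells a random sample. To represent the whole population, sort by surface markers alone, which gives Y = N × r.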